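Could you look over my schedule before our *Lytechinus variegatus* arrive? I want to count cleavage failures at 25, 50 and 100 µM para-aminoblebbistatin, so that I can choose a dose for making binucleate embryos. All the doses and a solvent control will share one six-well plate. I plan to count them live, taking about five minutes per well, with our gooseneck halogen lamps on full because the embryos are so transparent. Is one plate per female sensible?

One plate per female is fine, but count the embryos after fixing them. Your lamps would shine on the plate for about twenty minutes. In *S. purpuratus*, 5–7 minutes of strong white light can reverse even a 100 µM block without washout, whatever the word "photostable" suggests. Your later wells could furrow or divide while waiting, so counting order would distort the dose response.

1. Mix each dose with rapid vortexing. Shorten the usual one-hour pretreatment to suit your faster species.
2. Put the plate in a dark incubator, and follow development in an extra control dish.
3. Once the controls have cleaved and treated nuclei have had time to divide, fix all wells together in dim light.
4. Score furrows, completed divisions and binucleate cells separately. Lower doses may allow furrows that never finish.

I cannot promise that your species responds to light in the same way. To find out, give spare 100 µM embryos several exposure times under your lamps and compare them with covered siblings, keeping temperatures equal because heating could contribute.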